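Because HeLa cells stained with SiR-actin can divide on schedule, it is easy to read the stain as harmless. In fact, even low doses can raise blisters on the membrane and clump the actin skeleton, probably by stabilising its filaments. The outline being measured is then partly the stain's work.

In fly pupae, the actin marker Utrophin-GFP slows migrating fat cells, probably also through stabilisation. Another marker, GMA-GFP, changes their speed for unknown reasons while giving normal-looking images.

In both cases, a measuring tool alters a living process while some reassuring sign stays intact.

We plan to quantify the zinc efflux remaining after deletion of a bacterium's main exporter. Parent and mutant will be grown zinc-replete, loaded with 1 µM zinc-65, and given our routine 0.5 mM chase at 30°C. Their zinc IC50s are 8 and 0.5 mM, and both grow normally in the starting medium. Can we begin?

Here the tool is unlabeled zinc, and the false reassurance is normal growth before it is added. The chase reaches the mutant's IC50, where surplus metal can slow label loss, probably through inhibition or dilution of internal tracer. Its remaining efflux could be underestimated, and the deleted exporter given too much credit.

A microscopist can change markers, but a zinc chase needs zinc, so adjust the amount. The same concentration is a very different dose for these two strains. Start both at 50 µM, a tenth of the lower IC50, and compare 150 and 500 µM with unchased controls. Determine total cellular zinc by ICP-MS before and after each chase. Wherever zinc content soars and label loss slows, treat the dose as overload, and compare the strains at a lower one.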